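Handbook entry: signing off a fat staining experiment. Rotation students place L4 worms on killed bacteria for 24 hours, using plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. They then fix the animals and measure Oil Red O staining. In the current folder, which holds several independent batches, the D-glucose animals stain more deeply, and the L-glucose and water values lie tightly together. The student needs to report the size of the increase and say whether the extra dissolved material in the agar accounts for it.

Use the ordinary three-group analysis for this folder. L-glucose becomes hard to interpret when it changes the readout, because either osmolarity or the chemistry it shares with D-glucose could be responsible. Equimolar sorbitol is then needed to separate the two. Here L-glucose tracks water, so there is no shared response to explain.

1. Confirm the concentrations in the plate records. The argument depends on both sugars having been supplied at the same molarity and in the same volume.

2. Subtract the image background and average the worms within each condition and batch. Animals stained together share handling variation, so the batch is the unit of replication.

3. Calculate L-glucose minus water within each batch, and report the mean difference with its confidence interval. A narrow interval around zero shows the reader how little this solute load does to staining, which a nonsignificant test alone cannot show.

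4. Calculate D-glucose minus water in the same way. This is the total increase that the student was asked to report.

5. Calculate D-glucose minus L-glucose, again with an interval. This compares the sugars directly at matched osmolarity, and it should account for nearly all of the increase.

6. If that interval excludes zero, state that the increase is specific to D-glucose and that osmolarity is an unlikely explanation. An equal concentration of a physically matched solute left staining at baseline, so this conclusion needs no additional sorbitol run.

7. Keep the claim about mechanism modest. Metabolism or stereospecific recognition is probably required, but these plates cannot tell which. Mention the killed food, since it argues against bacterial metabolism as the source of the effect.

File the result as applying to fat staining at this dose and duration. Anyone adopting a different readout must establish afresh how L-glucose behaves in it.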